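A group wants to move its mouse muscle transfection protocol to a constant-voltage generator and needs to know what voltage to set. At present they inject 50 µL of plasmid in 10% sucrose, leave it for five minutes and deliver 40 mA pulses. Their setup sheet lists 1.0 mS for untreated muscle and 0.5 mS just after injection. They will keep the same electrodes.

Start from what the old generator does. It fixes the current I, so tissue of conductance G develops a voltage V = I/G. With unchanged geometry, the field E scales approximately with V, which gives

E_pulse/E_baseline ≈ G_baseline/G_pulse.

Substituting the listed values suggests a doubled field and 80 V. However, G_pulse means conductance at the moment of pulsing. Sucrose lowers it only briefly in living muscle, probably because ions enter and fluid disperses. Write

G(t) = G_baseline − f(t) × [G_baseline − G(0)],

where f is the fraction of the drop remaining. Expect roughly 0.6 at one minute and zero by five, possibly with some overshoot in conductance.

The existing protocol therefore probably delivers 40 mA/1.0 mS = 40 V, or somewhat less. Setting 80 V would about double its field.

Evidence on the recovery rate is limited, and electrode interfaces also affect G, so record the voltage during an actual five-minute treatment and match that. To obtain the stronger field and better expression from the old generator, arm it beforehand and pulse immediately after injecting.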